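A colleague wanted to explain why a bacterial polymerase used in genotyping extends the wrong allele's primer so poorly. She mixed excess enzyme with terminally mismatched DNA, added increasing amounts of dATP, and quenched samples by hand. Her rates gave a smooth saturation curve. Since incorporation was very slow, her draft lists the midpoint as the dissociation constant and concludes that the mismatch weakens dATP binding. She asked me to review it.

The curve supports a Km, but the conclusion about binding needs its own experiment. Even when nucleotide leaves much faster than it reacts, the rate midpoint can lie severalfold to over tenfold above the net Kd. One explanation is that another dATP binds loosely and stimulates an already occupied enzyme. That idea rests on modelling a single polymerase and mismatch, so she should test her own system.

I recommend a fingers-domain fluorophore that leaves activity and fidelity intact. She should titrate dATP into enzyme with excess dideoxy-terminated DNA, beginning well below her midpoint and correcting for dilution and inner-filter absorption. Stopped-flow rates at fixed free magnesium, fitted to kobs = kclose[dATP]/(Kground + [dATP]) + kopen, provide a cross-check through net Kd = Kground/(1 + kclose/kopen).

Because the blocked primer can itself alter binding, she should repeat the kinetics with her normal primer and fit those traces globally with matching quench data. A surviving gap would justify trying an activation branch. Until then, the claim of weakened binding should come out.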